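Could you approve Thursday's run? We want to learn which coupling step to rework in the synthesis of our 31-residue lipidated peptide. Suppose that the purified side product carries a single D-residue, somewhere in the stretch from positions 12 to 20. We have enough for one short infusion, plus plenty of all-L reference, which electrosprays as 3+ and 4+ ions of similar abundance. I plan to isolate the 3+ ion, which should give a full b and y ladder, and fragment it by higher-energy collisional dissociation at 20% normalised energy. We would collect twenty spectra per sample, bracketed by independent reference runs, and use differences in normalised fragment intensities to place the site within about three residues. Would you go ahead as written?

The comparison needs to show where the two peptides differ, which is more demanding than showing that they differ. Instrument drift could alter fragment intensities, but the independent bracketing runs would expose it. Concentration may differ between samples, but precursor isolation and normalisation should largely remove that effect. Epimers give identical fragment masses, so everything rests on the intensity changes staying close to the inverted residue.

That assumption is vulnerable because a D-residue also changes how the chain folds. A 31-residue peptide carrying only three protons may well be compact in the gas phase, with its charges solvated by distant backbone carbonyls. An inversion near the middle could rearrange those contacts and change which bonds the protons reach. At modest collision energy, cleavage is sensitive to such differences, so intensities could shift far from the D-residue. A full ladder would provide coverage without ensuring that the largest change marks the site. Twenty spectra would reproduce a misleading pattern just as faithfully as a useful one, and the wrong coupling could be reworked.

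The 4+ ion offers a way to reduce this risk. Greater charge repulsion generally extends a peptide and weakens its long-range contacts, while the extra proton is more likely to be mobile. The remaining stereochemical effect should then depend more on the immediate neighbours of each cleaved bond. This expectation comes from general gas-phase peptide behaviour and is not established for this sequence. The differences could be smaller and the ladder less complete, but only the bonds around positions 12 to 20 need continuous coverage. Similar precursor abundance suggests little cost in signal.

The run should therefore go ahead on Thursday with the 4+ ion in place of the 3+, keeping the replicates and bracketing. Beforehand, the plentiful reference should be used to set an energy that gives good coverage of that stretch. A site should be assigned only if changes exceeding the reference variation cluster at adjacent bonds. Confidence that 4+ is the better choice is moderate, and three-residue resolution remains uncertain.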